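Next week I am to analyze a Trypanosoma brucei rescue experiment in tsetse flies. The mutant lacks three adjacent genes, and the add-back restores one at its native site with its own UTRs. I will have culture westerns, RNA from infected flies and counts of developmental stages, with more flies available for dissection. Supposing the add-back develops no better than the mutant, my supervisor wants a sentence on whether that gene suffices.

None of those measurements shows protein inside the fly. In Leishmania, an add-back can have culture protein and vector transcript yet lack detectable protein in the vector. Whether trypanosomes do this is not established, so I should look. I will request staining of fly-derived cells beside wild type, the deletion and an intact-locus add-back, with stages recorded. Normal protein, with rescue only by the intact locus, earns "insufficient alone". Absent protein might either cause or follow stalled development. In that case, or without staining, my sentence will be "The construct did not rescue, and sufficiency remains open."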